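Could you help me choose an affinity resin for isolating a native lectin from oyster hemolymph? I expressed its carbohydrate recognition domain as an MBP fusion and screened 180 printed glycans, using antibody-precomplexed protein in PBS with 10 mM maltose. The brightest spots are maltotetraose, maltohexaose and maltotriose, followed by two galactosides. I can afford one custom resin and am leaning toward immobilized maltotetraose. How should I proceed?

Repeat the screen before ordering. Your top three hits may belong to the maltose-binding protein (MBP) tag, which the native lectin lacks. Although 10 mM maltose is about 10,000 times its Kd, MBP can still cling to printed maltodextrins, which bind more tightly and probably gain from avidity. Free maltotriose competes about sixfold more strongly.

1. Replace the maltose with 10 mM maltotriose, preincubate the fusion for 15 minutes, and keep that concentration throughout binding.
2. Put 1 mM maltotriose in all washes: two with 0.01% Tween-20, then one without. Spin dry.
3. Run equimolar MBP alone, detected identically, with and without maltotriose. Its maltodextrin signals should disappear with competitor. Check that your antibody recognizes sugar-bound MBP. The recipe has limited validation, so these controls matter.
4. Choose your resin ligand from glycans positive in every replicate and negative with blocked MBP.

If only the galactosides remain, try a small galactoside column. Maltotriose could also suppress real α-glucan binding, so reconsider maltotetraose if an untagged or differently tagged lectin binds it.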